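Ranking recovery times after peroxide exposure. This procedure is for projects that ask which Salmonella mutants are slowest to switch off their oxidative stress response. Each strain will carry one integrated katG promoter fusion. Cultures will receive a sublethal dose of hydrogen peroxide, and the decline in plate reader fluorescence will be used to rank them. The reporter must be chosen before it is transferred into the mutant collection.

1. Make mNeonGreen-ASV the default. It stays visible in single copy and halves about an hour after synthesis ceases. Do not select on plasmid performance. AAV and LVA work on plasmids yet leave chromosomal reporters undetectable by plate reader in at least one Salmonella strain, even with strong expression. A dark strain has no recovery time to rank.
2. Put untagged, ASV and AAV versions into the parent strain at the intended locus. Outcomes differ among labs, so a local test is required.
3. Read three independent induced cultures per version alongside nonfluorescent cells. Look for a clear untagged signal first, because that shows the promoter and instrument are adequate.
4. Add 10 µg/ml chloramphenicol and 50 µg/ml spectinomycin to stop new synthesis. Record fluorescence and OD600 every 10 minutes for three hours.
5. Follow the tagged-to-untagged ratio, which allows for any continued brightening.
6. If AAV is clearly detectable, choose by the speed required. Otherwise transfer ASV into the mutants, unless it is too faint or sluggish, in which case use a plasmid.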